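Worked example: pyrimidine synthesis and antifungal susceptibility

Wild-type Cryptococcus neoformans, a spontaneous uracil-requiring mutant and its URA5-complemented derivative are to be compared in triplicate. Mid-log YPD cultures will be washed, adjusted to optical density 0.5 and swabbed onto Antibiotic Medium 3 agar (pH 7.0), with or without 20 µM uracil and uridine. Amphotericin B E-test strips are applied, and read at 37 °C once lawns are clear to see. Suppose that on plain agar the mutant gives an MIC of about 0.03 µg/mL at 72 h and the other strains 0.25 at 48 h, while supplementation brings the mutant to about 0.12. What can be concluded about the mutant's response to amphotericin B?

An E-test strip deposits a preformed drug gradient in the agar, and the MIC is read where the inhibition ellipse meets the scale. Because that gradient is fairly stable, particularly for poorly diffusing amphotericin B, the endpoint depends less on growth rate than a disc zone does.

Could the mutant's slow growth still produce the low value? A faint lawn read too early could exaggerate inhibition, but each plate here is read once its lawn is clear. The mutant's extra day also lets partly inhibited cells appear, which tends to raise its MIC. Slower growth alone is therefore an unlikely explanation for a shift of three doubling dilutions, well beyond the usual one-dilution variation.

The mutant is about eightfold more susceptible to amphotericin B under these conditions. URA5 complementation restores the wild-type MIC, tying the change to that gene. Supplementation raises the MIC fourfold, to within one dilution of wild type, indicating that pyrimidine shortage accounts for most of the sensitivity. Its response to other antifungals is a separate question.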